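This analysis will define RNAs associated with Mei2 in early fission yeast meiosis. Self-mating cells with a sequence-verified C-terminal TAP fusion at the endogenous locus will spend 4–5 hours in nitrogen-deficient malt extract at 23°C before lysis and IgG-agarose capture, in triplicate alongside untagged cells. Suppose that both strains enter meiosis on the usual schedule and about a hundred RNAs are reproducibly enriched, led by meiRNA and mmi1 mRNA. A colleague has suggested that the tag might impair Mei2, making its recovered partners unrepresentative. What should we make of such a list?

Let's first ask what a damaged Mei2 would look like. The concern is reasonable, because its crucial RNA-recognition motif lies toward the C terminus. But Mei2 is essential for entering meiosis, that function requires RNA binding, and the fusion replaces the endogenous gene, so no untagged protein can cover for it. A defect severe enough to scramble its partners should delay or block meiosis, yet our cells enter on schedule. We also recover meiRNA, its established partner, at the top of the list. A subtle change in affinity remains possible, but wholesale misrepresentation is unlikely.

Now we can ask what else differs from the untagged control. If the strains were at different stages, meiotic transcripts could appear enriched simply because they were more abundant in one lysate. With the same medium, temperature and meiotic timing, that difference should be small. RNAs sticking to IgG-agarose should therefore be similarly represented in both samples and largely cancel.

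What doesn't cancel is RNA that arrives with Mei2 indirectly, through a partner protein, or binds it after lysis, since the control beads carry no Mei2. This could account for some individual entries, particularly weak, abundant ones. It gives us little reason to distrust the whole list, though, when the leaders are a known partner and the message for Mmi1, the very factor Mei2 antagonizes. It mainly limits us to claiming association, which is what we set out to measure.

We should accept the list as a credible set of Mei2-associated RNAs in early meiosis, with meiRNA and mmi1 mRNA as its strongest members. Normal meiotic entry and meiRNA recovery answer the colleague's objection well enough that retagging isn't needed. If we later want to claim that Mei2 directly contacts a particular RNA in living cells, we would test that by UV crosslinking with stringent purification.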